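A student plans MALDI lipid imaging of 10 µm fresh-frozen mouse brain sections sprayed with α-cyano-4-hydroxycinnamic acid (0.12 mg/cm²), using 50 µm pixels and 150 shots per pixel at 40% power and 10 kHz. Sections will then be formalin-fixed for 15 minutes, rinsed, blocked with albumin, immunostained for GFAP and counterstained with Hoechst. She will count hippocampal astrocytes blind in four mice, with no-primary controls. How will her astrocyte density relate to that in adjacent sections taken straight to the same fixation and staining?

Let's ask what would have to happen for the count to change. An astrocyte must lose enough GFAP or nuclear staining to become unrecognisable, so slight dimming won't be sufficient.

We might worry that firing at 10 kHz builds up heat and destroys more tissue than slower firing would. The 150 shots arrive in 15 milliseconds, but the pulses last nanoseconds and are 100 microseconds apart. Our matrix loading corresponds to a layer roughly a micrometre thick, which absorbs most of the ultraviolet light, and heat spreads over that distance in roughly ten microseconds. Most of each temperature spike therefore subsides before the next pulse. Pulse energy matters more, and although 40% is instrument-specific, ordinary lipid imaging mainly consumes matrix. To lose many cells, we would have to damage a substantial part of the 10 µm tissue thickness, which is unlikely under those conditions.

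Then we have the matrix itself, which is acidic and could add fluorescence in the Hoechst channel. There is very little of it, and it should largely dissolve away during buffered fixation, rinsing and blocking. GFAP is an abundant, robust filament protein, so both it and the nuclear DNA should survive the spraying and drying well enough to stain. We may see some background or less crisp fine processes, but cell bodies and major processes should remain countable.

We should therefore expect her astrocyte density after MALDI to be about the same as in the adjacent, directly stained sections, within ordinary section-to-section variation. She can proceed as planned, comparing matched hippocampal layers and counting GFAP-positive cells with an identifiable nucleus. Excessive laser energy would show up as a 50 µm grid of damage in those same images, but we have no particular reason to expect it or to slow the laser.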